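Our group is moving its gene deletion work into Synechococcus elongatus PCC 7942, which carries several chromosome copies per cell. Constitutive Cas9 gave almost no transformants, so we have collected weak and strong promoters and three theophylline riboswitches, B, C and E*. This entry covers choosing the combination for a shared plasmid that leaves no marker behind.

1. Start with Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. The weakest combination looks safest, but induced Cas9 must reach every chromosome copy. In Synechocystis, PconII designs edit poorly, while C is both weak and leaky.
2. Build alternatives with the same guide and donor, plus a control lacking Cas9 expression. The starting recommendation rests on few Synechocystis loci, so it needs checking in this host.
3. Select without inducer. Far fewer transformants than the control suggests leak.
4. Plate fivefold dilutions with and without theophylline, starting at 0.25 mM. Little killing suggests weak cutting or escape mutations.
5. Genotype survivors for loss of the wild-type allele. Rank designs by the fraction surviving multiplied by the fraction of survivors edited, since transformant counts alone reward inactive constructs.
6. Test curing before adopting the backbone. Nickel-inducible PnrsB driving LVA-tagged MazF removes plasmid carriers in Synechocystis, but it relies on chromosomal nickel regulators that another host may not supply.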